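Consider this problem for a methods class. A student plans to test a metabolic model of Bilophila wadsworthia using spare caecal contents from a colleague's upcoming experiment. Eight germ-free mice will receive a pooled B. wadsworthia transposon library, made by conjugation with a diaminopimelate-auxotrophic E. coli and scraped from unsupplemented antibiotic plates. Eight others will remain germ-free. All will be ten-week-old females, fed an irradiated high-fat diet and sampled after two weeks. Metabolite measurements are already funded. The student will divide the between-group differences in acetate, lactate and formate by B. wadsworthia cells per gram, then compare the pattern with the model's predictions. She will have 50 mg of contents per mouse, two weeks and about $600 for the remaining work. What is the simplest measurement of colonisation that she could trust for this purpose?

We might first think of plating, the usual measure in monocolonised mice. But that assumes cells survive sampling and form colonies efficiently. Bilophila is a slow, fastidious anaerobe, and spare contents may have met air or a freezer, so we could undercount badly. Microscopy would struggle with dietary debris. That points us towards qPCR.

Could we use universal 16S primers, since only one organism goes in? We would be assuming the library is pure, yet it was made with E. coli and scraped rather than colony-purified. Omitting diaminopimelate is strong counterselection, and mice don't make it, so the donor will probably be gone. Still, the donor carries the transposon's resistance marker, and might survive on diaminopimelate released by neighbouring cells. A germ-free gut would then offer little competition to it, or to any contaminant from the plates.

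That is only a risk, but it matters here because E. coli makes acetate, lactate and formate. Universal primers would count it as Bilophila. Specific primers would correct the denominator, but we could still credit Bilophila with another organism's metabolites. The germ-free controls wouldn't reveal this, since they never receive the library.

Would dead bacterial DNA in the irradiated diet mislead us? It is unlikely to with specific primers, and the controls eat the same food. Transposon insertions in our target would affect a negligible share of a diverse pool. Genome copies only approximate cells, but that error scales all three metabolites equally and preserves their pattern.

So we would run a SYBR qPCR for a single-copy B. wadsworthia target, such as a specific region of rpoB, on bead-beaten DNA from weighed contents of all sixteen mice. Standards would be counted cells spiked into germ-free contents and extracted alike, giving cell equivalents per gram that allow for losses and inhibition. A small kit, primers and master mix should just fit her budget and fortnight.

Our one precaution would be an E. coli-specific qPCR on the same extracts, withholding the model comparison if it shows a substantial load. We can be fairly confident of a sound Bilophila count, and we expect, with less certainty, that the donor check will be negative.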